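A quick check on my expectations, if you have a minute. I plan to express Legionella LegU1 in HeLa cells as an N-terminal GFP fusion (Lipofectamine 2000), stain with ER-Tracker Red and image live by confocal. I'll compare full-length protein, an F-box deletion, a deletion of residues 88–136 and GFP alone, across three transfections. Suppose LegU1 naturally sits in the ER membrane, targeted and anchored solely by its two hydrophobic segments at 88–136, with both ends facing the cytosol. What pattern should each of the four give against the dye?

Given your premise, the pattern should depend on whether residues 88–136 are present, since the F-box binds Skp1 and contributes nothing to anchoring.

The main thing to consider is whether GFP could interfere with targeting. An N-terminal tag can disrupt a cleavable signal peptide or mitochondrial presequence, but your targeting segments are internal and well separated from the tag. The N-terminus also normally faces the cytosol, so GFP never has to cross the membrane. It would have to bury those segments or misfold the protein to redirect it, and neither is likely.

Strong expression could also produce aggregates or ER whorls, particularly if your GFP variant dimerizes. That should mainly affect the brightest cells, leaving the pattern readable in moderate expressers.

I would expect full-length GFP-LegU1 to show a reticular network and nuclear envelope rim that closely overlap ER-Tracker Red, with a dark nuclear interior. The F-box deletion should look essentially the same, although its brightness may differ if turnover changes. The 88–136 deletion should lose the ER pattern and spread through the cytosol, probably entering the nucleus too, as the fusion is only roughly 40–45 kDa. GFP alone should be diffuse throughout the cytoplasm and nucleus. Those last two will share some pixels with the dye in the crowded perinuclear region, but should not trace individual ER tubules, so the thin cell periphery will give you the clearest comparison.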